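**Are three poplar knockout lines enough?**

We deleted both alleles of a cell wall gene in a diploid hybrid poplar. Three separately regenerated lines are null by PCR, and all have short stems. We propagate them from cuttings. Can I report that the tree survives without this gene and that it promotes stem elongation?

**Best answer:** Not yet. Editing can make long chromosome stretches homozygous. If only those cells survive the deletion and regenerate, independent lines will share the change, unseen by your PCR.

Sequence the parent, all three lines, and similarly edited controls. At the parent's heterozygous sites, plot alternate/total reads genome-wide, looking for runs near 0 or 1. Runs confined to knockouts suggest selection. If every knockout has large ones, you have established neither that the original hybrid tolerates the deletion nor that the deletion shortens stems. Otherwise clean, still heterozygous knockouts would support dispensability under your conditions.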